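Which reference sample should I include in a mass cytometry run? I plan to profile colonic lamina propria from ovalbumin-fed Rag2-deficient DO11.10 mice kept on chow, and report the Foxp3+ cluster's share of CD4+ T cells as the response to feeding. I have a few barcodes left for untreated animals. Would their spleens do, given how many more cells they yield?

Spleens could make you overestimate the response, whatever the instrument. In chow-fed mice of this strain that never got ovalbumin, Foxp3+ cells can form a larger share of colonic CD4+ cells than in wild types, even though they are absent from thymus and scarce in spleen. Experience differs across labs, so check untreated colon against spleen in your facility, gating live CD4+ cells with the transgenic receptor. Your response is the fed colon's percentage minus the control colon's. Spend those barcodes on colons from untreated mice eating the same chow.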